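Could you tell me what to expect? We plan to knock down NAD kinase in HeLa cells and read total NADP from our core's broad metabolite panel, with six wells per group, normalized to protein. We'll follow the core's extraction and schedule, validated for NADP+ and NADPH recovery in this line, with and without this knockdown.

Expect a fall, since this kinase makes NADP+ from NAD+.

You are measuring fragile compounds with a general-purpose method, and such compounds can go on reacting between harvest and measurement. That is probably why broad panels sometimes get even the direction of an NADP change wrong. To mislead you, though, the procedure would have to lose or misread the cofactors unequally in your two groups, and the core's validation has tested precisely that.

Run the panel as planned, with no second assay. Add the moles of NADP+ and NADPH in each well, divide by protein, and report the fold change with its confidence interval, showing both forms.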